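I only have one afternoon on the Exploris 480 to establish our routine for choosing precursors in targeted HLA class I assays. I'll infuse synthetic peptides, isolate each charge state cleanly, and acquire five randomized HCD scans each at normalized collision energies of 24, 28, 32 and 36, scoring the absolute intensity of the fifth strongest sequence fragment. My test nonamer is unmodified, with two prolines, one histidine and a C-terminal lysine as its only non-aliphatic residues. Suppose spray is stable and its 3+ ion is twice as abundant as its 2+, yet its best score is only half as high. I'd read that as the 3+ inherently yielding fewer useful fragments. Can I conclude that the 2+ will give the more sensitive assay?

The proposed reading requires that each precursor has been measured near its own best performance. Stable spray, clean isolation and randomized repeats make drift and interference unlikely explanations for a twofold gap. Different fill times should not explain it either, since reported Orbitrap intensities are normalized for injection time. The fifth strongest fragment is also a sensible score for an assay needing several transitions, and its absolute intensity already includes precursor abundance.

The remaining question is whether energies of 24 to 36 treat both ions fairly. This peptide has three plausible protonation sites, namely the N-terminus, histidine and lysine. In the 2+ ion, the two basic side chains can hold both protons fairly well. In the 3+, the third proton is weakly held, and charge repulsion on so short a chain makes it more mobile still. With two prolines offering easy cleavage, the 3+ should fragment at considerably lower energy. Normalization applies a generic correction for mass and charge, but takes no account of this chemistry.

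Even 24 could therefore be past the optimum for the 3+, breaking useful b and y ions into internal and immonium ions. Alternatively, proline cleavage could concentrate its signal into two or three fragments at every energy, making it inherently poorer by this score. Both explanations predict the supposed result, and a best score at 24 would particularly suggest that the maximum had been missed. Because the 3+ starts with twice the abundance, a lower energy could plausibly close the gap or reverse the ranking, and a routine built on this grid could misjudge similar peptides repeatedly.

The result would thus show only that the 2+ scores better between 24 and 36, which is insufficient to call it the more sensitive precursor. I recommend adding energies of 12, 16 and 20 for both charge states during the same infusion, at a cost of minutes, and extending further if either maximum lies at an edge. The precursor should then be chosen by comparing each at its own optimum.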